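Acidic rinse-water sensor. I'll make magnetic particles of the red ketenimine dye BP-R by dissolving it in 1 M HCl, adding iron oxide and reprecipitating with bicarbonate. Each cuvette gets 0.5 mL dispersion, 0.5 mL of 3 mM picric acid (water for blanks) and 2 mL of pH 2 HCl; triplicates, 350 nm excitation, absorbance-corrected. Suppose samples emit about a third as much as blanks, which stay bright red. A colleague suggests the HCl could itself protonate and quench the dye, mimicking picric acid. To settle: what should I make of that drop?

The blanks contain the same HCl as the samples, and they stay bright red. Acid can protonate this dye, which is presumably why it dissolves in 1 M HCl, but the cuvettes are far milder. Diluting 2 mL of pH 2 acid to 3 mL gives roughly 7 mM HCl, about 150 times weaker. Whatever that does to the crystals is already included in the blank reading.

For protonation to explain the difference, the samples would have to be appreciably more acidic than the blanks. Picric acid is almost fully dissociated here, but at a final 0.5 mM it only takes the proton concentration from roughly 6.7 to 7.2 mM, a shift of about 0.03 pH units. Even if emission fell in inverse proportion to proton concentration, that would cost about 7%, far short of the two-thirds lost. The colleague's explanation therefore doesn't account for the drop.

I'll read it as a response to picric acid: 0.5 mM lowers emission by about 67%, a blank-to-sample ratio of about 3, in a medium near pH 2.2. Picrate absorbs strongly at 350 nm, so I'll use a short optical path to keep the planned absorbance correction valid, and report the corrected mean and spread of the triplicates. The particles remain fluorescent in rinse water of this acidity and respond to picric acid in it, and the existing blanks are the right control for the HCl.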